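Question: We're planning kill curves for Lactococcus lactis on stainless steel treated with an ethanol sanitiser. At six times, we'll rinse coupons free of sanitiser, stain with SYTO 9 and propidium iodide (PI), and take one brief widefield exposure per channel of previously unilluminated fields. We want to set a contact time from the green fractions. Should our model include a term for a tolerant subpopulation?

Best answer: People will mention photobleaching, but brief exposures of fresh fields make that unlikely to matter. Look instead at how survivors are defined, which is by lacking a damage stain. Stress can deplete a stain's target and so create false negatives. Fungal spores lying outside airway cells can be mistaken for engulfed ones because they take little wall dye, probably owing to arrested germination.

If your later samples contain cells that have lost PI's target, nucleic acids, you could fit a convincing tolerant tail to dead bacteria.

In ethanol-treated Staphylococcus aureus, seemingly empty cells can keep a peripheral band of SYTO 9 that PI leaves in place, and widefield makes them look alive. Not all labs agree, and I can only suspect it in Lactococcus. Before adding the term, resolve the green cells at early and late times by structured illumination, and count rings as damaged. Treat the widefield curve as the highest possible survival, provided extracellular PI is slight, and fit a tolerant tail only if colony counts show one too.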